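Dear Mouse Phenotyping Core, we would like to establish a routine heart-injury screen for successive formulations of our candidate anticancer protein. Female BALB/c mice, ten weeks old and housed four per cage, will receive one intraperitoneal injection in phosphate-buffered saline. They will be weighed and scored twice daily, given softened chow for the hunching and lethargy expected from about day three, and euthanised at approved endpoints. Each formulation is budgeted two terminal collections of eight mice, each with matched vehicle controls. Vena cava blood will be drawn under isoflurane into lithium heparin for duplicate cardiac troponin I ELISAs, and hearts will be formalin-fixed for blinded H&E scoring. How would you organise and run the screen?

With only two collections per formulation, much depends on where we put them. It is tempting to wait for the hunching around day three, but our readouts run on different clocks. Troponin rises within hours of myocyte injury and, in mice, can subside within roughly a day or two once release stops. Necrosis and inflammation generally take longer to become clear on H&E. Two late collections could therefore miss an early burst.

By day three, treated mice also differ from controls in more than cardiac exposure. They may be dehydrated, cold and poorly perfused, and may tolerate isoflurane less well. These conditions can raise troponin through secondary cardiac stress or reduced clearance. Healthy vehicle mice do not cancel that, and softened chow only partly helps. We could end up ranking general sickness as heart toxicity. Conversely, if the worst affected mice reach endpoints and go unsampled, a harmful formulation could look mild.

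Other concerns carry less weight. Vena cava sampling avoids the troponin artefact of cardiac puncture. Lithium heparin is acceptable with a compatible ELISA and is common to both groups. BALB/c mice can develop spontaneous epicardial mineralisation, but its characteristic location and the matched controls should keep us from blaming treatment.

Is a collection during illness worth half our budget, then? A high troponin would be ambiguous, and a normal one could mean that release had ended. We would be depending on H&E, yet myocytes can leak troponin without forming lesions visible by light microscopy. Both collections are better spent while the mice look well, one to catch an early rise and one a slower rise.

I would collect at about 24 and 48 hours, each with matched vehicle controls, and would not let normal histology overrule raised troponin. We should also take blood and hearts from any mouse reaching an endpoint, recording its timing. The duration of the rise varies between laboratories, so we should compare the two times in the first formulations to check that they suit this protein, and report any negative as applying only to the hours sampled.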